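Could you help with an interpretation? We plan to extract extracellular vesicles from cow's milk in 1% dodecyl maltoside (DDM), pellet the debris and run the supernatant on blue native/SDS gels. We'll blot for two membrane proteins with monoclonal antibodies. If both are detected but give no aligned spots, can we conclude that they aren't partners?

You would be drawing a negative conclusion from a separation of a crude mixture. Other substances that dissolve with the molecules of interest can blur their positions, and then failure to coincide means little. Your extract includes the vesicle lipids, so a real pair might appear as two shapeless streaks and be declared unrelated. Sharp spots at different native positions would be better evidence, at least for these detergent conditions.

Clarified extracts of some bacterial outer membrane vesicles do smear, possibly because of lipid, and a wash can reveal their complexes. I can only suspect this for milk. To check, dilute half your extract tenfold in cold native buffer with 0.5% DDM, and reconcentrate on a 100 kDa ultrafilter before adding dye. Compare equal protein from both halves, and blot the filtrate too, in case either target passes through.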